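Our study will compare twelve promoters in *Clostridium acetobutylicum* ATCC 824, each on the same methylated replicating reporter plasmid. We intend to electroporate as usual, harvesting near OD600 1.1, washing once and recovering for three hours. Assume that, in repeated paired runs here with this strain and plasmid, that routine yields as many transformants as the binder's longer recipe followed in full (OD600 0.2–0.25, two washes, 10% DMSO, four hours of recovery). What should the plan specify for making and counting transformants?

**Choice of preparation.** Cells will be prepared by the usual method. The classic preparation can limit work in ATCC 824 when many transformants are needed, and combining early harvest, a second wash, DMSO and longer recovery can give roughly 3,000 times more from a methylated replicating plasmid. The benefit varies between labs, so the choice rests on a local comparison. Here that comparison is already in hand, covers the complete recipe with the relevant strain and plasmid, and shows no advantage.

**Procedure.** Each construct will be electroporated into cells harvested near OD600 1.1 and washed once. After three hours of anaerobic recovery at 37°C, the cells will be plated on selective medium. The DNA mass and the fraction plated will be recorded.

**Calculation.** Transformants per microgram will be reported as colonies ÷ (µg of DNA × fraction of the transformation plated).

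**Next stage.** Independent colonies will serve as replicates for the reporter measurements. All twelve constructs will go ahead on the existing routine.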